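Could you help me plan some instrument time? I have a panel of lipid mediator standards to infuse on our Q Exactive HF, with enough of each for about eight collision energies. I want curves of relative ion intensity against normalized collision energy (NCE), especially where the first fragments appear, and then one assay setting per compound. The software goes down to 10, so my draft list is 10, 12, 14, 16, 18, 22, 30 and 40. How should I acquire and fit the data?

Change your list to 10, 18, 20, 22, 24, 27, 32 and 40. On this instrument, mediator spectra often barely change below about NCE 18, so five of your settings could return the same spectrum. That would leave four distinct energies, too few for a four-parameter curve.

1. Begin with replicate scans at 10, 18 and 20. If 10 and 18 agree within scatter, put nothing between them. If they differ, restore some low settings. If 20 matches too, search higher for the edge of the plateau. Check even your fragile compounds. The value of 18 comes from one instrument and compound family, and its cause is unestablished.

2. Acquire the remaining settings, keeping them close together just above the edge and spreading out afterward.

3. Extract the precursor and fragments within 5 ppm, and divide each intensity by the summed intensity in its scan.

4. Leave out points below the edge and fit each ion to a shifted, scaled log-normal curve:

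   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

   Here E is NCE, s scales the height, δ is the shift, and μ and σ set position and width. Keep σ and E+δ positive. Run bounded Levenberg-Marquardt least squares from a grid of starting values, and keep the fit with the lowest Akaike information criterion.

5. Plot residuals against energy and inspect both ends for systematic misfit. Dense Orbitrap data generally leave residuals below 0.1 in relative intensity.

6. Quote predictions only above the edge. If a fragment already exceeds the precursor on the plateau, call their crossover unresolved. For each assay setting, multiply the fitted curves of your chosen fragments and take the energy where the product peaks.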